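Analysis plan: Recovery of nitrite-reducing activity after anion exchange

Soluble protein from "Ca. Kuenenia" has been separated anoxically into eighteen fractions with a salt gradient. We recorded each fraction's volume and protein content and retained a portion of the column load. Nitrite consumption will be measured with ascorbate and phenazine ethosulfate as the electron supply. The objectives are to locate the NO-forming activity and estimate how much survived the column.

A brief, shaken screen could label weak fractions inactive and distort the recovery estimate. Although agitation should assist the escape of inhibitory NO, it has been found to lower activity in Kuenenia assays. We will rely on a large headspace, shallow liquid and several hours at rest. At these slow rates, diffusion should be sufficient to release NO.

1. Each anoxic 0.3 mL reaction will contain 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM phenazine ethosulfate. We will not boost weak signals by lowering pH or exceeding 2 mM ascorbate, since both encourage abiotic reduction.
2. Fractions will contribute 50 µL of that volume. The column load will be tested alongside them at 20–40 µg protein per mL.
3. After receiving 0.5 mM nitrite, reactions will be sealed in 20 mL vials and kept on a fixed shelf at 30 °C, protected from light.
4. Nitrite will be read initially and hourly for up to four hours. Loading or duration will be adjusted wherever depletion is unclear or nonlinear. Omitting protein, donor or mediator should leave essentially no activity.
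5. Specific activity in nkat/mg will be blank-corrected consumption in µM/s divided by assay protein in mg/mL. Multiplying by each fraction's total protein gives its total activity. Recovery is the sum divided by the activity loaded, and may well be under a third with this column type.
6. Peak fractions will undergo GC-MS validation with ¹⁵N-nitrite under helium. We will look for negligible ammonium and molar agreement between nitrite loss and NO + 2 × N₂O + 2 × N₂, including dissolved gas from Henry's law.

Support for avoiding agitation is slim, and its mechanism is unresolved. We will change this choice only if parallel shaken and resting replicates, with separate enzyme-free blanks, favor shaking. Proteins that co-elute with activity will be reported as candidates whose physiological role remains unproven.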